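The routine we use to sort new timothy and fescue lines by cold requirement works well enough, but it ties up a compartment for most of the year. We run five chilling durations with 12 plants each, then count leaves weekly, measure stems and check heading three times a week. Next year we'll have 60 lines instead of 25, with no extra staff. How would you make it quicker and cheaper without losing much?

I would cut to three chilling durations with six plants each and score only heading. That is 1,080 plants for 60 lines, against 1,500 now, with far less work per plant.

1. Test the plan on your old data first. Keep three durations, draw six plants at random, and see how many lines change class compared with the full heading data. If many do, try eight plants.
2. Choose durations by species. I would start with 0, 6 and 12 weeks for timothy and 0, 8 and 16 for fescue, which generally needs more cold. Move the middle treatment to wherever your past lines separated best.
3. Chill outside the compartment, in a cold room at 4 to 6 °C with eight hours of light. Raise plants for five to six weeks beforehand, because young fescue seedlings respond poorly. Deep cells of 200 to 300 ml save space, although they need capillary matting or automatic watering.
4. Stagger sowing so that all treatments, including the unchilled controls, enter forcing together. Use 18 to 20 °C and a 16 hour day, and state the daylength with your results. At 20 hours, northern timothy can head without cold, hiding its requirement. If even chilled plants fail to head, retest them with longer days.
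5. Drop the leaf counts and stem measurements, and record first heading twice a week. In timothy both can mislead, since leaf number often stays flat when cold advances heading, and stems can elongate without flowering. Barcode the plants and remove each as it heads.
6. Stop after about 14 weeks of forcing, since unchilled plants can be slow at 16 hours. Record the remainder as not headed, and slit a few shoots to check for late heads. Classify on both the proportion heading and days to heading.
7. Include known low and high requirement lines of each species, check that they separate, and retest only borderline entries with 12 plants.

The compartment is then needed for a little over three months, plus raising time if you have no other bench. You mainly lose precision on the exact requirement and on variation within lines.

If you only need to know whether a line requires cold, use just the unchilled and longest treatments. Without a cold room, overwinter pots in an unheated house and bring in batches, accepting more variation between years.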